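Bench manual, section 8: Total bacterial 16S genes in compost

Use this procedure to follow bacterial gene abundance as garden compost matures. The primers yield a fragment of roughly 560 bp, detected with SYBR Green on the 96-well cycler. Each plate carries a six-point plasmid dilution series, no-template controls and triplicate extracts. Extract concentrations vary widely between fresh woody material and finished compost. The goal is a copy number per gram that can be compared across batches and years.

1. Select a carrier DNA that lacks primer binding sites, such as pUC19. Wells with very little total DNA can amplify long fragments inefficiently, so plain plasmid standards can inflate results for rich extracts severalfold or more. For 16S work, screen the carrier for leftover bacterial DNA.
2. Linearize the standard, since circular plasmid may add its own bias. Linear standards can still need carrier.
3. Put the carrier in the common master mix. This is the step that matters most, because it reaches weak extracts as well as standards and controls. Per 20 µL, use 10 µL of 2x mix, 0.2–0.4 µM of each primer, 1 µL of 1 ng/µL carrier, template and water. Do not assume that BSA can replace it.
4. On first use, try 0, 0.025, 0.05 and 0.1 ng/µL final carrier with high and low standards and representative composts. Higher doses can produce misleading efficiencies above 100%.
5. Export fluorescence with baseline subtraction off, normalized to ROX if used. Have LinRegPCR estimate each baseline and fit log10 fluorescence against cycle across four to six exponential cycles. Individual curves reveal differences that a respectable standard curve conceals.
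6. Convert each slope to percent efficiency with 100 × (10^slope − 1). Select the lowest dose at which standards and composts agree and lie within 70–110%.
7. Recompute copies at thresholds covering a tenfold range. Estimates that drift suggest that efficiencies still differ.
8. Verify that blanks with carrier remain negative and melt peaks stay the same, to exclude contamination and new products.
9. Where possible, measure known genomic DNA at high and low concentrations to check accuracy. Test inhibition separately, since matching the DNA background does not remove inhibitors.
10. Repeat the pilot whenever the master mix changes. Only one laboratory's evidence supports this practice, not all mixes benefit, and the mechanism is unproven.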